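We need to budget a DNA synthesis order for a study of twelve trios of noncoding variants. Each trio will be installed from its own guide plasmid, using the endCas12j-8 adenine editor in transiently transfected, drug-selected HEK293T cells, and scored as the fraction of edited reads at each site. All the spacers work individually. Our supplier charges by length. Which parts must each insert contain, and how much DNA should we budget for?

Budget for one U6 promoter followed by three repeat-spacer units per plasmid, with no tRNAs or ribozymes between them.

The parts list follows from how an edited read arises. A base is converted when a working guide brings the editor to it, so the insert needs whatever yields working guides in cells. In vitro, Cas12j releases guides with its RuvC site, which is inactivated in this editor. That seems to require paying for cleavage elements. In transfected HEK293T cells, however, this editor edits all three sites from repeats and spacers alone, so those elements drop out of the sum:

Insert length = promoter + 3 × (repeat + spacer) + your usual terminator and cloning ends.

Multiply by twelve. Also allow for comparing arrays with their pooled single-guide plasmids, at equal editor and total guide DNA. A consistent deficit at a target base is the array's cost there.

One terminal HDV ribozyme gives editing about level with separate guides, whereas equal efficiency isn't established without it. Add its length if you want that assurance, and otherwise request the quote for bare arrays.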